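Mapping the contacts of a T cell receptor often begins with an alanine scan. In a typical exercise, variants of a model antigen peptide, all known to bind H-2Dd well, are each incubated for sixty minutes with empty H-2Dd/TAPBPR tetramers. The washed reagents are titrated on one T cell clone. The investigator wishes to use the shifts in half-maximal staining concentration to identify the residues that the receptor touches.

Such curves arise from two successive events: peptide displaces TAPBPR, and loaded tetramer binds the cell. On H-2Dd, the first remains unfinished after sixty minutes, even for strong binders, and bound chaperone survives washing. The resulting shift, roughly two- to threefold, may differ among variants and mimic a lost contact.

Each variant should therefore be loaded overnight at 4 °C, in tenfold molar excess over MHC monomer. Following biotin blocking and filtration, SDS-PAGE must show loss of the 45–50 kDa TAPBPR band seen in a peptide-free control. Variants retaining it need longer loading before comparison.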